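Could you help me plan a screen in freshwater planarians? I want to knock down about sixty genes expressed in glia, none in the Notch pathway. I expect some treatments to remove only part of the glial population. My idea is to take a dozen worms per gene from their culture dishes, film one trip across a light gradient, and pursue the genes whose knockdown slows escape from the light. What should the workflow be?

I would add a stimulation step and pilot it first. Asexual Schmidtea mediterranea depleted of glia by Notch pathway RNAi avoid light almost normally at rest, yet are slow or unsuccessful after being shaken under a lamp. Controls tolerate this well. The best explanation is the loss of glia, although reduced Notch activity elsewhere may play a part. Your knockdowns could have a similar weakness that one rested run would overlook.

1. Choose a few candidates and measure how much of the glial population each removes. Include control RNAi and, if you use that species, notch-1 RNAi as a positive control.

2. Place rested worms centrally in a covered gradient and score their positions at each of the next five minutes.

3. Put all groups on an orbital shaker for 20 minutes at 50 to 100 rpm, lit directly by an LED from 25 to 30 centimeters. Make sure the water stays at its starting temperature.

4. Score them again after a quick transfer of fixed length. If negative controls deteriorate, make the treatment gentler for everyone.

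5. Give a separate set two runs with no stimulation between them, to pick up effects of retesting.

6. Assess dark preference with Bonferroni-adjusted one-sample t-tests against the midpoint, excluding the starting frame. To assess the challenge, directly compare each knockdown's change with the control change. Count every worm, including those still in the light at the end.

7. Use speed and heading to sort movement problems from orientation problems, and check where promising genes are expressed before crediting glia.

The extra step is cheap beside the cost of sixty knockdowns. If it uncovers a deficit among your pilot candidates, carry it through the screen. If only the positive control responds, revisit the candidates and their degree of depletion before scaling up. Start with the pilot.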